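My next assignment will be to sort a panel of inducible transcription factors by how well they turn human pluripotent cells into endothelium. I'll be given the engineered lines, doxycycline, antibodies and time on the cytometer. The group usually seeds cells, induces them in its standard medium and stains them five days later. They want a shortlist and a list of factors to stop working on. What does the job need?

The rejections need the most thought, because nobody will return to those factors. With one seeding in one medium, I couldn't distinguish a weak factor from a good one in unsuitable conditions. In H9 cells, a day 2 replate is enough to bring SOX17 from barely any VE-cadherin to nearly half the culture. ETV2 needs no replate, yet goes from about a third converted in LaSR basal to the great majority in plain DMEM/F12. So I have to vary both handling and medium.

For each factor, I'll spread one batch across LaSR basal, mTeSR and plain DMEM/F12. I'll keep insulin out of the last, since it lowers ETV2 conversion. Each medium gets one arm that stays put and one that is replated on day 2. With uninduced partners, that makes twelve conditions per factor. Prior maintenance medium and added growth factors must match, or I won't know which change mattered.

The replate itself is simple. I'll give Accutase five minutes at 37°C, then put 18,000 cells/cm² onto iMatrix-511 with 5 µM Y-27632. Its benefit isn't established beyond SOX17, so the undisturbed arms will tell me whether each candidate gains anything.

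On day 5, I'll record VE-cadherin, CD34 and CD31 as three separate results, because high VE-cadherin doesn't guarantee the others. I'll count cells too, allowing for any left over at replating. If the percentage climbs and the number of positive cells doesn't, I'll call that a purer culture. Whatever helps a factor becomes part of its protocol.

When nothing helps, I'll first confirm that the factor is expressed. If it is, I'll try other densities, a longer induction and FGF2.

The shortlist will compare factors at their best. The stop list will hold only those that are demonstrably expressed and stay low through all these changes.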